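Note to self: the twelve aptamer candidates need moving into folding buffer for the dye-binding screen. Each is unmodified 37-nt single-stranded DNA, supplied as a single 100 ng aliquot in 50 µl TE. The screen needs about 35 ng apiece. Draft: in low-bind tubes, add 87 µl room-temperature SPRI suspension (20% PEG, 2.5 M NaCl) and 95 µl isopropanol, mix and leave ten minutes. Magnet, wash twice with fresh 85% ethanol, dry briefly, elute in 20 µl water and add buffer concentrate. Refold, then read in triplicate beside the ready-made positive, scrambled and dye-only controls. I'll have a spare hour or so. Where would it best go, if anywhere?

Needing 35 ng out of 100 ng means I can tolerate losing nearly two thirds, which sounds comfortable until I consider how short these strands are. Ordinary SPRI conditions would leave most of a 37-nt oligo in the supernatant. The isopropanol is there to overcome that, and in the final 232 µl I have about 41% isopropanol, 7.5% PEG and 0.94 M NaCl. That is a plausible binding mixture, but recovery near the size cutoff can change steeply with alcohol content. I cannot tell from the recipe alone which side of 35% it will land on.

The other losses concern me less. Low-bind tubes limit adsorption, fresh 85% ethanol should keep bound DNA on the beads, and short strands elute easily in water after brief drying. The washes remove the EDTA and most of the salt, while refolding deals with any structure disturbed by the alcohol. More replicate reads would only consume scarce material.

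Would the screen tell me if binding had been poor? The positive and scrambled controls are ready-made, so they never meet the beads. They could behave perfectly while twelve nearly empty candidate wells looked like twelve failed aptamers, and I would have used the only aliquot of each. Skipping cleanup is not an obvious escape either, since the stocks are only 2 ng/µl and would bring their TE into the assay.

So the hour goes on one rehearsal before I touch the candidates. I will put 100 ng of an expendable oligo of similar length, the scrambled control if there is enough, into 50 µl TE and follow the draft exactly. I will compare the eluate with an unprocessed portion using a fluorescent stain sensitive to single-stranded DNA, because at most 5 ng/µl is too little for dependable absorbance readings.

If about half or more comes back, I will process all twelve as written. If less does, I will raise the isopropanol to roughly 55% of the mixture, about 170 µl, and commit the candidates only once the test oligo clears that mark.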